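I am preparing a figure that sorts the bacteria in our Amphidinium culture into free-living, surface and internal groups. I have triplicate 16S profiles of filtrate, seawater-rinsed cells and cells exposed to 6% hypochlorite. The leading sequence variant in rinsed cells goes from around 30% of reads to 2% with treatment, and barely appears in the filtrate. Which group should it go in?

The usual rule assigns anything depleted by bleach to the surface, but bacteria that live inside algae can fall just as far. Bleach might damage their DNA within the host, or remove a plentiful extracellular stage. Triplicates exclude neither possibility.

Add a group called "closely associated, location unresolved," and put your variant there with both percentages. In the legend, give those two explanations alongside surface attachment. Support for this caution is slim, so check directly: reassign the variant once confocal stacks with a taxon-specific fluorescent probe and an antisense control show where it sits.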